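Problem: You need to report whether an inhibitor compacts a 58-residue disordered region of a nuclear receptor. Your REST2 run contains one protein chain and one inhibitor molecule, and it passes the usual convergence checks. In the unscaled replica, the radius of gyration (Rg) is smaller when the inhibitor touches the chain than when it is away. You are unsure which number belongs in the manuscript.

Possible cause: Frames without contact can run about 1 Å larger than a true ligand-free ensemble, even with good convergence diagnostics. That could be your entire difference.

Fix: Repeat the simulation without inhibitor, preserving force field, box, ladder and length. Report bound Rg minus this apo Rg, with blocking errors added in quadrature. Check unbound against apo too, because the discrepancy's size and sign are not established for every protein. Finally, histogram Rg against helicity for bound and apo frames. Binding may enrich compact helical states while leaving average Rg untouched.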